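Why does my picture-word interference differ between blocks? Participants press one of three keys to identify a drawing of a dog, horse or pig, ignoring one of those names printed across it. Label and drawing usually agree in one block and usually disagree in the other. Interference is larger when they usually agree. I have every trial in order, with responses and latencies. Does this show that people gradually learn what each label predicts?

**Best answer:** The standard analysis adjusts for the preceding trial, which misses older episodes. Each label retrieves the response from its own latest appearance, even several trials ago. In mostly agreeing blocks, this disproportionately speeds agreeing trials.

Before filtering, locate that appearance within participant and block. Code +0.5 if its response is required again, otherwise −0.5, and add this predictor to your multilevel congruency-by-block model. If the interaction disappears, gradual learning is unnecessary to explain it. Published findings vary, so compare both fits yourself on identical trials.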